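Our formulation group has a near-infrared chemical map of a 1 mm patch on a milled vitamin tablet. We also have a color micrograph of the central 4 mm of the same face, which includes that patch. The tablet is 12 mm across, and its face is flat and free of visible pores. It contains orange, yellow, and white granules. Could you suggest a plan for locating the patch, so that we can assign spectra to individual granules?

Your micrograph lies wholly within a solid tablet face, and that makes this a standard job for mutual information (MI). The score becomes unreliable when the search reaches empty surroundings, since it can reward sample lying on background and favor partly vacant windows. One then adds a penalty for those pairings. Here every window contains only tablet, so there is nothing to penalize. The white granules are ingredients and should be clustered like the others.

Start by reducing the micrograph to the chemical map's pixel size. Run k-means separately on the spectra and the colors, using enough clusters to separate the granule types.

Next, move and rotate the map through all placements that fit inside the micrograph. For each, calculate MI = H(spectral labels) + H(color labels) − H(label pairs), where H = −Σ p·log₂p over the relevant frequencies. Choose the placement with the largest value.

Before assigning spectra, see whether distinctive granule outlines coincide, and make sure that reclustering with a few more or fewer classes returns the same patch.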